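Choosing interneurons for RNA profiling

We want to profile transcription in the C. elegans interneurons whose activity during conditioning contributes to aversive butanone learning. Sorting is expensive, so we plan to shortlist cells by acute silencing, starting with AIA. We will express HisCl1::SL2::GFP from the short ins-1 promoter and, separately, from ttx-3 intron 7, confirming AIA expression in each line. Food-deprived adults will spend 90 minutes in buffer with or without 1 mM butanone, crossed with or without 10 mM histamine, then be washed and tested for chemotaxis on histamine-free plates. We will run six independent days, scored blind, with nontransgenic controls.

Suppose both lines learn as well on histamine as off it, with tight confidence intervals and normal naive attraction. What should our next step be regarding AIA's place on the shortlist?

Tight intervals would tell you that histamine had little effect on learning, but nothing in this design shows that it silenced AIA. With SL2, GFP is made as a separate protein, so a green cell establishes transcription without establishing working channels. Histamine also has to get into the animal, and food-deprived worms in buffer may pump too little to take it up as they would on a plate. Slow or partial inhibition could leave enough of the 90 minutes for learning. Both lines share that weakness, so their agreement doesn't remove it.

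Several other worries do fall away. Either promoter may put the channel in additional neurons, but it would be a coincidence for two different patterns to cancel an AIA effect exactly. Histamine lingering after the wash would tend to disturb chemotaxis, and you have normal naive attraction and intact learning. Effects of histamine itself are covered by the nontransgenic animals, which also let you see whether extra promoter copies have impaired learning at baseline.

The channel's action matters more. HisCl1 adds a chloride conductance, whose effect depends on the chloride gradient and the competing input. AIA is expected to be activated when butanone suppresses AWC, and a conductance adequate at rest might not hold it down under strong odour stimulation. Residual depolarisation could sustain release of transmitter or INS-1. Suppose, though, that inhibition were perfect. Would normal learning then mean that AIA contributes nothing? AWC also signals to AIB and AIY, so other routes stay open throughout conditioning and might cover for it. Imaging could settle the doubts about uptake and channel strength, yet still leave you at risk of discarding a cell that shares the work. The more useful question is whether AIA activity supports learning when other neurons are quiet.

I would keep AIA as a candidate and express HisCl1 in a wider group that includes it, recording the labelled cells in each line. Carry forward a line that loses learning only on histamine and retains naive attraction, which would also show that the drug gets in. Then knock down HisCl1 in AIA with sense and antisense RNA, using a parallel knockdown of GFP to check that the effect stays in that cell. If sparing AIA restores learning, sort it. Together with your two negative lines, that would suggest it acts redundantly with other neurons.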